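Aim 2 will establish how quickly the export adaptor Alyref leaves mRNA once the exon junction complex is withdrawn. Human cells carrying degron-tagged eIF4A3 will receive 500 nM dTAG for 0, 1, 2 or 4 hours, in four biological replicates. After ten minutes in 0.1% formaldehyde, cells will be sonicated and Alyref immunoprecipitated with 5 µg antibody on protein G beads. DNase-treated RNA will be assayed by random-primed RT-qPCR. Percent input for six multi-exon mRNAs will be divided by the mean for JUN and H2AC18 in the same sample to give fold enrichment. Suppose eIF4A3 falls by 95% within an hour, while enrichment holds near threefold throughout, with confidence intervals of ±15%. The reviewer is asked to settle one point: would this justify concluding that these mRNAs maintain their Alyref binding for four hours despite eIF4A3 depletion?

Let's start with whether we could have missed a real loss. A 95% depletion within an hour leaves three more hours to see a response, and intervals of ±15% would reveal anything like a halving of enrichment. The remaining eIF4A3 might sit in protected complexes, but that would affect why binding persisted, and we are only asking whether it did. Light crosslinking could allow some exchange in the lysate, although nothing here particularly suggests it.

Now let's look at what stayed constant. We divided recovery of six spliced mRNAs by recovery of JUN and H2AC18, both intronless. A steady ratio means steady binding only if that denominator holds still. The references were presumably chosen because splicing deposits the junction complex, but lacking introns does not prove that an RNA is indifferent to eIF4A3. We are also pulling down Alyref, which helps export intronless messages, so their recovery may contain real binding that could be lost.

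What would we see if both groups lost it? Purely for illustration, targets at 3% of input and references at 1% give threefold enrichment. So do targets at 0.9% and references at 0.3%, after a 70% loss. Tight intervals on the ratio cannot separate those cases. This does not show that a shared decline occurs, only that the readout would hide one. Whether intronless RNAs carry appreciable eIF4A3 varies between transcripts and laboratories, so these two need testing in these cells.

The result would therefore not justify the conclusion. It would show only that Alyref's preference for the six mRNAs over the two references is preserved. We should ask for all eight transcripts to be reported separately as percent of their own input at 0, 1, 2 and 4 hours, each beside a control precipitation of the same lysate with 5 µg of matched IgG. Target recovery that stays steady and well above that control would support maintained binding.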